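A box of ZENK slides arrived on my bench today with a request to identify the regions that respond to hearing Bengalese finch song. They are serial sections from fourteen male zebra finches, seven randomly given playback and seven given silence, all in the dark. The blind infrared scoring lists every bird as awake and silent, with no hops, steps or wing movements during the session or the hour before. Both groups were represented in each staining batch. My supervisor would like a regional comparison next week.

I should compare playback with silence directly, using all fourteen birds. That comparison becomes misleading when song makes the listeners hop, as it often does even in darkness, because movement induces ZENK beside the song nuclei. Here the scoring shows that both groups sat still, including during the hour beforehand. These are already the birds I would want, so I have nobody to exclude or replace and no movement term to fit.

First, I'll have the slides coded so that I don't know the treatments, and I'll check for folds, tears and uneven staining.

Next, I'll define regions from anatomical landmarks, independently of the ZENK signal. My list will include NCM, the caudal mesopallium, fields L1 and L3, the HVC shelf and the RA cup, where I expect auditory induction. I'll outline the song nuclei and other neighboring tissue separately, following them through adjacent sections because the borders are so close.

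Then I'll image everything with the same settings, use one background correction rule, and measure expression at matched levels. I'll average across sections to get one value per region per bird, since the bird is the experimental unit.

For each region, I'll plot the individual values and estimate the playback minus silence difference with a confidence interval, accounting for staining batch. I'll use a log scale if the spread grows with the mean, and adjust the tests for the number of regions examined.

Finally, I'll report regions that are reliably higher after playback as hearing-responsive. That includes any response in the posterior lateral nidopallium or adjacent ventral mesopallium, which I have no reason to mask. With seven birds per group, weak responses could go undetected, so I won't describe the remaining regions as insensitive to sound. The behavioral scores will get a sentence in the methods, and I can start imaging tomorrow.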